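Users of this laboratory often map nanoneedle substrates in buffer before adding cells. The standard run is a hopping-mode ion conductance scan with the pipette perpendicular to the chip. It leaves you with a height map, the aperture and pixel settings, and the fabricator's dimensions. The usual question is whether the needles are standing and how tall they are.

A height is logged only when a surface reduces the current to the setpoint. Walls almost parallel to the pipette barely reduce it, so intact needles can vanish where you would expect widened peaks.

1. Calculate the wall angle, arctan[(base width − tip width)/(2H)], for height H. A few degrees, with an apex no wider than the aperture and well below the pixel spacing, means a flat map cannot establish absence.
2. In that case, tilt the pipette and hopping axis to about θ = 33° above the chip, so the walls obstruct current. Finer pixels only improve apex sampling.
3. Hop farther than H/sin θ to clear isolated needles. Rotate the sample to see into shadows, which extend H/tan θ.
4. Correct the slope and convert to height, w sin θ + u cos θ, because raw needles resemble steps. Here w points back along the pipette, and u is perpendicular and upward.
5. Measure noise on a calibration grid, since tilting can increase it.
6. Scan an array characterized by electron microscopy and inspect it afterward, because no critical angle is established and sideways contact remains possible.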